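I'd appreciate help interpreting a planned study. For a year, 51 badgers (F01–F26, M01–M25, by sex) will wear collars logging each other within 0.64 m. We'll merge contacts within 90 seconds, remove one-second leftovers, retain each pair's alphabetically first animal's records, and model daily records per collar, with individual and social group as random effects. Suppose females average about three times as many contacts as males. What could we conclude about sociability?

Each encounter normally appears on two collars, so removing duplicates is sensible when counting contacts per pair. Here, however, the response is records per collar, which makes it matter who keeps the record. Every F identifier sorts before every M identifier, so all female–male encounters are credited to females, and males retain only encounters with higher-numbered males.

The size of this effect can be estimated by supposing that every pair meets equally often. There are 325 female–female pairs, 650 mixed pairs and 300 male–male pairs. At one contact per pair, females keep 975 records, or 37.5 each, while males keep 300, or 12 each. The ratio is about 3.1, although every badger had exactly 50 contacts. Confining encounters to social groups does not help: four females and four males would average 5.5 and 1.5 records, respectively. Random effects cannot remove a bias aligned with sex.

Merging could also distort the comparison, because counts saturate during prolonged proximity. An unbroken hour together gives one record, whereas five brief, well-spaced meetings give five. That would need a roughly threefold sex difference in fragmentation to explain the result, while the sorting rule already accounts for essentially all of it.

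The result would therefore be no evidence that females are more sociable, since it is about what equal sociability predicts. Each deduplicated encounter should be credited to both participants, or modelled by pair, with pair type as a predictor and effects for both animals. Contact duration and number of partners can then be compared as well.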